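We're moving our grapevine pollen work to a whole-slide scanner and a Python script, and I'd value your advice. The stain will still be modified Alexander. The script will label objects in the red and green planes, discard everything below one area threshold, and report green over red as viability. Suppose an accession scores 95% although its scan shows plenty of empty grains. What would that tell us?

It would suggest that green is counting more than viable pollen. Grapevine preparations can contain small fuchsin-stained blobs that register in green but not red, and any your script accepts will raise the score. Measure objects at the scanner's resolution and use two area thresholds, with red low enough to keep the aborted grains and green just beneath the smallest viable grain. View the objects this removes, and compare old and new scores with hand counts for each accession, including blob-rich regions. Adopt the new threshold where it improves agreement and spares viable grains, and count manually wherever blobs still get through.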